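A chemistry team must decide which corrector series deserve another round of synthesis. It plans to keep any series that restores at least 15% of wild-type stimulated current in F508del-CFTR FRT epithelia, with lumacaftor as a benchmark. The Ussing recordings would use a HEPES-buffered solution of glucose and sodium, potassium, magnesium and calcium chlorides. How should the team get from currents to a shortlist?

Start from what generates the signal. CFTR current is the product of channel number, open probability and current per open channel, so it reflects recording conditions as well as delivery to the membrane. For a bath b, the score is

R(b) = 100 × corrected mutant current(b) / wild-type current(b).

The proposed bath lacks phosphate. That divides the numerator by some factor f, roughly 2.5 to 4 for lumacaftor, without detectably altering the denominator. Hence

R(without phosphate) ≈ R(with phosphate) / f.

The factor survives normalization. If f were 3, a compound scoring 24% with phosphate would score 8%, and its series would be dropped. Nor can one value of f be assumed for every compound, so multiplying back is no substitute for measuring.

Record in Krebs-Ringer containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, with sodium present apically. Stimulate, take the CFTRinh-172-sensitive current, and calculate R against wild-type in that same bath. Define the 15% cutoff for this buffer, and draw up the shortlist from those scores.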